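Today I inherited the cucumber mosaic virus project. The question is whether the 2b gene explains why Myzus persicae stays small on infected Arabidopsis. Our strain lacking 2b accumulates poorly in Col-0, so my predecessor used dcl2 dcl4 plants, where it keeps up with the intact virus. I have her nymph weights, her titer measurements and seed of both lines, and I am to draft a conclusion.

Ordinarily I would compare growth at matched titers, but the host mutation could turn deterrence into toxicity without changing the weights. I need mock, intact and deletion treatments in both genotypes, with 12-hour electrical penetration graphs and nymph growth after transfer to healthy wild-type plants, each judged against matching mocks. Less phloem ingestion with recovery indicates deterrence. Undiminished ingestion without recovery suggests toxicity, and anything else stays unresolved. Then I will ask which treatment behaves like intact virus in Col-0. If the deletion strain does once its titer is restored, 2b is unnecessary as the trigger.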